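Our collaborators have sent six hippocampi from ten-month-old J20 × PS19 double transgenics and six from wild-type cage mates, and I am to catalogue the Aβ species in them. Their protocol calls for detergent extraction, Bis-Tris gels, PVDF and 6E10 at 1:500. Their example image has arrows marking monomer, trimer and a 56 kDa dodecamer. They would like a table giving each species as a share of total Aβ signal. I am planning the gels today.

6E10 can light up a band near 55 kDa in brain that contains mutant human tau and no human APP at all. I could never tell that from their dodecamer by size, and these animals carry PS19 tau. The cage mates will not help, since they lack both transgenes. If I count the band wrongly, every share in the table will be off.

So my first move is to request PS19-only hippocampi, also ten months old, and extract them alongside the rest. Siblings from the cross would give me the same tau isoform and mutation, and I hope similar expression. That lysate goes right beside the double transgenics. I will fill out the gel with J20-only tissue, the background-matched wild-types and synthetic Aβ.

I need three copies of this layout. The first gets 6E10. The second gets only secondary, because mouse IgG heavy chain sits close by at about 50 kDa. The third gets a total human tau antibody, so I can line up the bands and compare amounts. If the PS19-only lane has less tau than the doubles, its being blank with 6E10 settles nothing.

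Suppose it does show a band. That cannot be human Aβ, and if it needs the primary, is missing from the cage mates and runs with tau, cross-reactivity becomes my working explanation. I will then list the 56 kDa species as unidentified and drop it from the total. I must resist subtracting the control, as tau levels need not match across genotypes.

The tau explanation has little evidence behind it and no direct confirmation. I can test it by comparing tau-depleted with mock-depleted lysate, and by trying to recover the band with Aβ40 or Aβ42 end-specific antibodies. Their trimer arrow also needs checking, because the APP fragment C99 runs near 12 kDa.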